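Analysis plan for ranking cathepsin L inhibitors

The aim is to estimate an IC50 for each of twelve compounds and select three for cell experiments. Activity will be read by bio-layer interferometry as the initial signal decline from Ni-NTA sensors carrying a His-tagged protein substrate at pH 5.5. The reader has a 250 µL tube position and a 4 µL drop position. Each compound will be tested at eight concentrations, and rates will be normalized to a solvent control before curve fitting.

Declining signals at this pH come from cleavage and, in tubes, from intact substrate leaching off the nickel. Leaching would make complete inhibition appear partial and distort IC50 estimates. Net leaching essentially stops in drops, so loaded sensors will receive a 60-second tube wash, a 30-second solvent-matched drop wash, and then enzyme plus compound in another drop. Fractional activity will be (rate − drop blank)/(control rate − drop blank), using slopes from about 2 to 10 seconds. Tube drift will not be subtracted. Because supporting evidence is limited, we will first confirm that fully inhibited enzyme gives a level trace.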